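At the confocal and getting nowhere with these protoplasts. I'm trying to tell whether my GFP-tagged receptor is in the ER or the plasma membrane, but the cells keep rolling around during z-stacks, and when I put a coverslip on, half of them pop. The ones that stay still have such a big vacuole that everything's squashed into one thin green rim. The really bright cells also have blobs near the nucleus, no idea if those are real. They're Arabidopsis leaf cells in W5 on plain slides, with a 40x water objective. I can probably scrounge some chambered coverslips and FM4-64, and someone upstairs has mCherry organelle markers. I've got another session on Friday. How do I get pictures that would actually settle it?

Get the chambers and an mCherry ER marker, and image the cell cortex as well as the middle. At the equator, the vacuole presses the ER and plasma membrane too close together to resolve reliably. In a grazing section next to the coverslip, ER is a network of tubules and sheets, while plasma membrane is a fairly even surface. Then take a section through the nucleus, since a ring around it is good evidence for ER.

The chambers will stop the popping. To stop the rolling, coat them with 0.01% poly-L-lysine for 30 minutes, rinse and dry, then add cells in W5 with a cut tip and let them settle for 15 minutes. Failing that, raise your coverslip on two layers of double-sided tape.

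Transfect on Thursday with the receptor plus the ER marker, the receptor plus a plasma membrane marker if available, and each alone to check bleed-through. Try your usual receptor DNA amount and a quarter of it. Blobs confined to bright cells are probably overexpression artifacts, so image the dimmest usable cells at about 12 to 16 hours. FM4-64 can replace the membrane marker at 2 to 5 µM, but image within ten minutes, before much is internalized, and keep it out of the mCherry samples because their emissions overlap.

Your 40x water objective is fine. Set the correction collar if it has one, use one Airy unit and zoom to roughly 100 nm pixels. Scan sequentially by line, collecting about 500 to 530 nm for GFP and 590 to 630 nm for mCherry to avoid chlorophyll. Skip the full stacks and take those two planes in about twenty cells.

A network and nuclear ring matching the ER marker means ER, while a smooth outline matching the membrane label with neither feature means plasma membrane. If dim cells show both, it may really be in both. Look where a chloroplast thickens the rim, as ER can pass on its vacuolar side while plasma membrane stays outside.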